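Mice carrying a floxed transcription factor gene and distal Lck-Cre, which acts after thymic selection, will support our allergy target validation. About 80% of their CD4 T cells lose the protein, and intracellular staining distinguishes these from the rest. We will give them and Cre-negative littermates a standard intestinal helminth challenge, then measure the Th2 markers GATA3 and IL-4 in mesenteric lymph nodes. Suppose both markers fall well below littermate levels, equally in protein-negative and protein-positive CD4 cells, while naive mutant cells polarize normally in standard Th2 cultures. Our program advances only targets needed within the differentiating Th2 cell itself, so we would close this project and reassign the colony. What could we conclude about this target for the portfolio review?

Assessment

An equal fall in protein-negative and protein-positive cells points to something shared across the mutant lymph node. Whether it also excludes a requirement inside the cell depends on how well those comparisons could reveal one.

Abnormal thymic development is unlikely to mislead us, because deletion follows selection and the naive cells can still polarize. The littermates lack Cre as well as the deletion, but simple Cre toxicity fits poorly with healthy cultures and equally affected escapers.

The escapers themselves are a bigger difficulty. Littermate cells differentiate among competent neighbours, whereas escapers sit among CD4 cells of which four in five lack the factor. Early IL-4 from activated T cells raises GATA3, which drives more IL-4 in the producer and its neighbours. If the factor is needed within differentiating cells to start that loop, losing 80% of the producers could leave everyone below threshold. Both populations would then fail equally, and any additional intrinsic defect would be hidden because neither received enough signal to respond.

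Normal polarization does not settle this, since standard Th2 cultures supply abundant IL-4 and strong stimulation, usually with interferon-gamma blocked. They bypass the very step that might be broken. A truly external cause, such as excess interferon-gamma from deleted CD8 cells, would also fit, and these results cannot separate the two explanations.

We would tell the review that the factor is needed in T cells for a normal Th2 response, while its role within the differentiating cell remains unresolved. We are confident that closing now risks discarding a qualifying target, so we should keep the colony for two tests. One is to culture purified naive mutant and control cells separately without added IL-4, measuring their own early production. The other is to challenge mixed marrow chimeras in which marked mutant cells are a small minority among wild-type cells. A mutant defect in either would keep the target in contention, while normal behaviour in both would justify closure.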